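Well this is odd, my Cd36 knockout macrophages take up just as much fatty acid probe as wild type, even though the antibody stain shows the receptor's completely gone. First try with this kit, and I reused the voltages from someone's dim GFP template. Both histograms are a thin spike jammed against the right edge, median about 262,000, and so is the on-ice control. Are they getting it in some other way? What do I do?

Your detector is almost certainly saturated, so you can't yet tell whether uptake differs. About 262,000 is the top of the scale on many cytometers, and anything brighter gets recorded there, including your on-ice control. These probes are far brighter than dim GFP. The existing files can't be rescued, so you'll need to reacquire.

1. Run your brightest sample, probably wild type at 37°C, and lower that channel's voltage until the median is around 30,000 to 50,000 with the whole peak on scale. Use that setting throughout and redo any compensation.

2. If it's still too bright, titrate the probe, trying tenfold and hundredfold dilutions. For a BODIPY fatty acid, 0.1 to 1 µM is a reasonable range.

3. Keep uptake short, testing 1, 5 and 15 minutes. High doses and long incubations let CD36-independent entry hide a real difference.

4. Stop and wash twice with ice-cold buffer containing 0.5% fatty acid-free BSA to remove surface probe, or use the kit's quencher if it has one.

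5. Include unstained and on-ice controls for both genotypes. The cold samples should sit well below the warm ones, and you can subtract their medians.

If the genotypes still match on scale, at low dose and early times, then other routes are worth considering. Macrophages do take up fatty acids without CD36, so expect a partial reduction at most.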